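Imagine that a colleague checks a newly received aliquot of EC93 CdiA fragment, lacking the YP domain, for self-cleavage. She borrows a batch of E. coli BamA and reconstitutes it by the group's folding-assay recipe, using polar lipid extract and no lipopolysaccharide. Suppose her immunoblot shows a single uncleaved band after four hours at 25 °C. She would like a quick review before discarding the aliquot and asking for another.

That blot would be no reason to discard it. Fully active fragment can remain intact with BamA in polar extract, so a replacement could look just the same. A recipe that supports barrel folding need not support cleavage.

She should repeat the incubation with BamA in DMPC (14:0 phosphatidylcholine) and with empty DMPC liposomes prepared identically. Working proteins should give over 70% cleavage, whereas about 10% occurs without receptor, so a faint band alone proves little. If BamA raises cleavage well above the empty control, she should keep the aliquot.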